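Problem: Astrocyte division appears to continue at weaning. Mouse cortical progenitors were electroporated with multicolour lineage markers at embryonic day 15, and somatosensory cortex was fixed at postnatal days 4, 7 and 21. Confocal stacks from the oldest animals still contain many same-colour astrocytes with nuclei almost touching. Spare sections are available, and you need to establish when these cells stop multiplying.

Stain the spare sections for Ki67, and report the positive percentage of labelled astrocytes as your measure of proliferation. Expect almost none at day 21.

Touching sisters, or doublets, normally account for about 20% of labelled astrocytes at all three ages. Fewer pairs form as the cortex matures, but sisters also move apart less, and some apparently remain together. Reading each pair as a new division therefore greatly exaggerates late proliferation.

To check your material, accept cells as sisters if they share a colour combination with a frequency below 2% and lie within 600 µm, adjusting that distance to the spread of your rarest labels. Score a doublet when their three-dimensional spacing is below one mean nuclear diameter, about 6 µm. For each mouse, plot 100 × cells in doublets / labelled astrocytes scored beside the Ki67 percentage. A level doublet curve with falling Ki67 requires no repair to your protocol.

The 20% benchmark rests on limited evidence and shifts with the distance cutoff, so hold your cutoff constant and establish your own baseline.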